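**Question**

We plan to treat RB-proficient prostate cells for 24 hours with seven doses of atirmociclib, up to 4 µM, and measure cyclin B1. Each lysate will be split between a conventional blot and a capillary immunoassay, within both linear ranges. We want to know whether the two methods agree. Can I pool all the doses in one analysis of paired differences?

**Best answer**

Yes. A series that climbs this high does invite caution, because an inhibitor can reach its target's relatives, which then get mistaken for the target. With atirmociclib, cyclin B1 can fall at middle doses and partly recover at a few micromolar, probably because other CDKs are inhibited and cells collect in G2/M.

That misleads you only if you infer something about CDK4, or assume that more drug means less protein. You are comparing two measurements of the same lysate. If the 4 µM sample contains extra cyclin B1, both methods should find it, whatever put it there.

Keep every dose. Express each method's readings relative to the same reference lysate, plot the log ratio of each pair against its mean, and report the average bias and limits of agreement.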